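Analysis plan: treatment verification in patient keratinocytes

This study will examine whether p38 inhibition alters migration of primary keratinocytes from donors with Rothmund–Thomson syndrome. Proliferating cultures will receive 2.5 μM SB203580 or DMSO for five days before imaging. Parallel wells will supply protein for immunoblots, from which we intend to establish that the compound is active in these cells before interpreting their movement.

The conventional check is a decrease in phospho-HSP27, but it can miss real drug action. Young, cycling fibroblasts from this syndrome maintain that signal in 2.5 μM SB203580 despite losing activated MK2. Whether keratinocytes share this behavior is unsettled, so we will probe total MK2 as well as phosphorylated and total HSP27.

Treatments will be replenished daily and lysates taken from dividing cells. Vehicle samples must display an MK2 doublet for the test to be interpretable. Because isoforms also produce doublets, the upper species will count as activated only if it increases following 30 μM anisomycin for 45 minutes and is eliminated by phosphatase.

Selective loss of that species, with the lower one still present, will demonstrate drug action, though not full pathway shutdown. Retention will trigger a review of the stock and schedule. Persistent phospho-HSP27 will not justify a higher, less selective concentration.

We will adopt phospho-HSP27 for strains in which it clearly tracks activated MK2, and verify all others by MK2 before analyzing migration.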